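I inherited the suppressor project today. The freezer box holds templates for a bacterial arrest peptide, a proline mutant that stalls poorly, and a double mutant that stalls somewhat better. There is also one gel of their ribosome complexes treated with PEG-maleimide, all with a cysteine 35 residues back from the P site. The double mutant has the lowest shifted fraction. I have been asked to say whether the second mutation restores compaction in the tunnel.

My first impulse is to say yes, but residue 35 could already be outside in all three. If so, I am just comparing their exposed labelling levels, and those vary by construct. Extended chains can sit lower than compact ones. I cannot simply flip the argument either, since a compact chain can also label weakly.

What I need is the place where each chain's labelling falls away from its own plateau. I will put single cysteines at 20, 25, 30, 35, 40 and 45 in all three backgrounds, adding more if I miss the floor or the plateau. After labelling them identically, I will subtract background, take shifted over total, and divide by the plateau for that background. The positions bracketing one half give me its boundary.

If the proline pulls that boundary inward and the second mutation returns it towards wild type, I can claim restored compaction. If it stays with the proline mutant's, I cannot, however faint the band.

I will check that RNase makes the protected cysteines reactive. Stalling gets its own measurement, because compaction could recover without arrest recovering fully.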